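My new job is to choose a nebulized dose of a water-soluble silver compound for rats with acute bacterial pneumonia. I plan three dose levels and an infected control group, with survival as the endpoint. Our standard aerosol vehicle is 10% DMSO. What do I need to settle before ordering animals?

Most people would reach for the standard vehicle. But in mice with Pseudomonas pneumonia, soluble silver carbenes in 10% DMSO protect less as the dose climbs, while protection in water holds or improves. DMSO is probably responsible, although variation between runs may contribute. I shouldn't assume rats are exempt without checking, because I could discard a good dose, and a drug-free control can't correct for a solvent interacting with dose. My compound doesn't need DMSO anyway. I'll use sterile water at all three levels and subtract the survival of a concurrent infected water sham.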